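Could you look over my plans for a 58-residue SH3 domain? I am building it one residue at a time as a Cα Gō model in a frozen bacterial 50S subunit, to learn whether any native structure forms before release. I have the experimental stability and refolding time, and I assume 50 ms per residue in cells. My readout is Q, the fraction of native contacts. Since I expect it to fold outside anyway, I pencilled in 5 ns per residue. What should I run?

Above all, compare your interval with one ten times longer before trusting it. The chain must diffuse along the tunnel to clear space for incoming residues, wherever it eventually folds. Outrunning that motion can inflate Q, apparently by packing residues together, and could give you a false yes. Prepare and carry out the comparison as follows.

1. Set the contact energy so that the free domain has its experimental folding free energy. Resist raising it to hurry folding, because overstabilized chains can lodge in the tunnel partly folded.

2. Simulate refolding and calculate a starting interval as 50 ms × (simulated refolding time / experimental refolding time). If your model folds 100,000 times faster than the protein, that gives 500 ns, a hundred times your pencilled value.

3. Measure how long released chains take to leave the tunnel. Treat intervals far below that time as doubtful, while remembering that this is an approximate screen.

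4. Run 30 to 50 independent trajectories at the candidate interval and as many at ten times that interval. Calculate mean Q and its uncertainty across trajectories at each length. Use the shortest interval whose profile matches the slower one. Repeat this whenever you want to go faster, since a single tenfold speedup from a sound setting can introduce bias.

5. If the faster profile lies higher, lengthen the interval. To see whether crowding is responsible, count the residues in the tunnel at equal length, pause growth, and grow the chain without the ribosome. You would expect a higher count in the faster runs and loss of the excess contacts in both controls.

6. If Q remains low, make sure structure had time to form. Temporarily strengthen the contacts to obtain partly folded conformations inside the tunnel, then return to the calibrated value. Rapid unfolding points to instability as the reason for low Q.

Little evidence exists on how large the bias gets, and its cause is inferred. Your friction and tunnel geometry probably affect where it begins, so let your own comparison decide.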